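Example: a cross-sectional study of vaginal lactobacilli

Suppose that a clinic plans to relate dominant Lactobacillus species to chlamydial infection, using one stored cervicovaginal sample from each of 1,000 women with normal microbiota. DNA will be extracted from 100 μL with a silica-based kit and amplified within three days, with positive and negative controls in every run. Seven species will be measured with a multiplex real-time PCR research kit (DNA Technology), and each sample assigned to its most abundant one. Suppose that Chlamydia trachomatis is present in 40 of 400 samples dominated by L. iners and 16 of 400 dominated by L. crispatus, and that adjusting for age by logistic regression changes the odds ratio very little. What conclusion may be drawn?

Your figures give a chlamydia prevalence of 10% with L. iners dominance and 4% with L. crispatus dominance. That is a prevalence ratio of 2.5 and an odds ratio of about 2.7, with a rough 95% confidence interval of 1.5 to 4.9.

One concern is whether a research kit might confuse species and assign the wrong dominant one. These two are readily distinguished by sequence, however, and the dominant species often exceeds the others by orders of magnitude, so slight cross-reaction would mainly affect near-ties. Errors unrelated to infection would also tend to shrink the difference. To create it, the assay would have to move infected women preferentially into the L. iners group, for example by strongly detecting BV organisms as L. iners. That is unlikely, especially in samples restricted to normal microbiota.

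The more relevant limit is that one sample cannot establish sequence or cause. L. iners may protect less well, but infection or recent antibiotics could also favour it, and sexual exposure could influence both. Your adjustment makes age an unlikely explanation without addressing those possibilities. They affect why the association exists, rather than whether you have observed one.

You can conclude that, among these women with normal microbiota, L. iners dominance is associated with about 2.7 times the odds of chlamydial infection compared with L. crispatus dominance, largely independently of age. This is consistent with L. crispatus being more protective, though showing that would require following initially uninfected women.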